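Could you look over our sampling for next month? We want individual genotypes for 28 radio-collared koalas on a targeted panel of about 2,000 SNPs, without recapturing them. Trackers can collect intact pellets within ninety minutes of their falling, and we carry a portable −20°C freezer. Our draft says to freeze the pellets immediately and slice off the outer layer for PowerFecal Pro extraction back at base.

Freeze a surface wash instead. With slices from frozen pellets, expect well over half your SNPs to go missing, while washing fresh ones can give nearly tissue-level completeness.

1. Issue trackers roomy tubes containing 800 µL of CD1.
2. Have them add one pellet on the spot and shake it, leaving it unbroken, to dislodge the koala cells. Buffer without agitation does little, so pilot and standardise the shaking.
3. Discard the pellet and put the tube in your portable freezer.
4. Keep it frozen, then start the kit with that liquid within a month.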